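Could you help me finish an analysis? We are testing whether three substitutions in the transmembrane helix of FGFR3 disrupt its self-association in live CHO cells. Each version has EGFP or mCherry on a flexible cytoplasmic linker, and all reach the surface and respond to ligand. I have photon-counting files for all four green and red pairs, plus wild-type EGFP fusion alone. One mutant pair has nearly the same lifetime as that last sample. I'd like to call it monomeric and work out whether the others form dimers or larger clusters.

Calling that mutant monomeric could mistake a shifted baseline for lost association. A remote mutation can come with a donor lifetime change as large as FRET itself, despite normal trafficking and signaling. If its unquenched lifetime is longer, real quenching could bring it right down to your wild-type reference. The cause and frequency of such shifts are unknown, so you have to measure.

1. Run eight transfections every session, with each variant as donor alone and as donor plus matching acceptor. This matters most. Add a non-interacting membrane control for crowding.

2. Compare the four donor-only lifetimes at the plasma membrane with identical settings. For any difference beyond replicate scatter, check the plasmid and emission spectrum. If the spectrum has moved, revisit crosstalk, detection corrections and the Förster radius.

3. Calculate E(v) = 1 − τDA(v)/τD(v), taking both amplitude-weighted lifetimes from variant v, with and without acceptor respectively. Negative values suggest a mismatched reference.

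4. Titrate from 1:1 to 1:40 donor to acceptor. Measure actual expression, keep surface density low and compare with the crowding control.

5. For assembly size, pool membrane photons, because per-cell average lifetimes won't do. Divide each variant's normalized decay with acceptor by its own normalized donor-only decay: ε(t) = fDA(t)/fD(t). Fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), where xᵢ is the donor fraction transferring at rate kᵢ. Account for the instrument response and add components only when residuals demand them. The plateau estimates the share of donors without detectable FRET.

6. Plot the active donors' efficiency, Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ, against acceptor fraction. Pure dimers give a growing active fraction at roughly constant efficiency. Rising efficiency suggests larger oligomers, provided crowding is excluded. Your mutant could show reduced FRET and still dimerize.

Finally, test your conclusion independently, for instance by co-immunoprecipitation, and report any exact stoichiometry as model-dependent.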